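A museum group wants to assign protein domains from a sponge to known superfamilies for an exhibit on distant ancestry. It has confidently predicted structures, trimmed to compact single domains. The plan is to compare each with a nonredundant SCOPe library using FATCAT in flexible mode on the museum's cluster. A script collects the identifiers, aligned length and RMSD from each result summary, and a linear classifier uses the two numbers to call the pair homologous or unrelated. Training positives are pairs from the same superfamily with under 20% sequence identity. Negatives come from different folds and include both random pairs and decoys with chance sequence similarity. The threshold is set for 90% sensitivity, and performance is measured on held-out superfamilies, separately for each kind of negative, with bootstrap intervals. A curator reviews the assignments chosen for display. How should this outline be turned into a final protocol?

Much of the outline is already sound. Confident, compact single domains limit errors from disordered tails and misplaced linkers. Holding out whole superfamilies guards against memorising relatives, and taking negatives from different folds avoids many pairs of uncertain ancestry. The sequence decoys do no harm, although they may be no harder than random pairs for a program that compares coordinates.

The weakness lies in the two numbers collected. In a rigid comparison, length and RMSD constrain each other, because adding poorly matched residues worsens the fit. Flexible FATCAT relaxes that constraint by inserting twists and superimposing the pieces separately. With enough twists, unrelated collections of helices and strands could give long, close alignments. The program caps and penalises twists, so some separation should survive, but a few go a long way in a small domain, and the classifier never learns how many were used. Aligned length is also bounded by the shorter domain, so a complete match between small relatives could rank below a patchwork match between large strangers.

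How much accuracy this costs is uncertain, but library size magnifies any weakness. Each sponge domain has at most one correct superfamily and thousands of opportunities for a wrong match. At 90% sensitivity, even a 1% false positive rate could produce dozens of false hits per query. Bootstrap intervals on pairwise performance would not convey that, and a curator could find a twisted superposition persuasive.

It helps to ask whether the freedom used to find a match must also be used to judge it. Here the two jobs can be separated. Twists may locate corresponding residues in distorted relatives, and a single superposition can then test whether those residues share an overall arrangement. Compact homologs should usually pass that test, while a patchwork of unrelated fragments should fit badly.

The final protocol should therefore take the residue pairs from flexible FATCAT, return to the unbent coordinates and calculate one rigid Cα RMSD over every pair. Outlier rejection stays off, since badly fitting pairs are evidence. That value replaces the summary RMSD in training, testing and the sponge searches, with the threshold reset for 90% sensitivity.

To measure what this gains, the group should compare how many random pairs and decoys each version rejects on held-out superfamilies. Searching those domains against the full library will also tell the curator how often the best accepted hit is wrong.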